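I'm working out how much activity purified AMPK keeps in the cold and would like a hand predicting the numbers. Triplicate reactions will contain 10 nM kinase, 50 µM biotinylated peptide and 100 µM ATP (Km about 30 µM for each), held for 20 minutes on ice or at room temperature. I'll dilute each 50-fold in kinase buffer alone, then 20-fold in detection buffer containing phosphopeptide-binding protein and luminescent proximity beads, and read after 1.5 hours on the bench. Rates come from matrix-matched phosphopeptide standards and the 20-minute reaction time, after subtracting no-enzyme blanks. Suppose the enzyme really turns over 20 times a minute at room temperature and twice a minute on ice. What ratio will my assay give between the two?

In 20 minutes, 10 nM kinase will make about 4 µM product at room temperature and 0.4 µM on ice. Even the warmer reaction uses only 8% of the peptide and 4% of the ATP, so both stay close to their initial rates.

Nothing chemically stops the kinase, and the cold samples warm up during detection, so it is worth estimating how much more product forms. The 1,000-fold total dilution leaves 50 nM peptide and 100 nM ATP, both far below Km. Treating the two substrates as binding independently, the enzyme originally runs at about 0.63 × 0.77, or 48%, of its maximum. After dilution, that becomes roughly 0.0017 × 0.0033, so each enzyme molecule works about 100,000 times more slowly than in the room-temperature reaction.

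Over 90 minutes, this adds roughly 0.02 turnovers per enzyme, compared with the 40 already completed on ice and 400 at room temperature. The intermediate 50-fold dilution allows roughly 0.08 turnovers a minute, so even a ten-minute pause there would add only about 2% to the cold result. Dilution is an effective stop here because it lowers both substrate concentrations so far.

The detection wells will contain about 4 nM and 0.4 nM phosphopeptide, which your standards will convert back to about 20 and 2 turnovers a minute. Your assay will give a ratio of about 10:1, with the enzyme keeping about 10% of its activity on ice.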